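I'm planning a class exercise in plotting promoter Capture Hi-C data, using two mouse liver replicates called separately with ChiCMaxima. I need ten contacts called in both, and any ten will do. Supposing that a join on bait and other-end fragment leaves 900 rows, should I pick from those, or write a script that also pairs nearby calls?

Your join demands identical positions from independently sampled data. Where counts are thin, one peak can be placed differently each time, so real loops will probably drop out of your table. Exact agreement can range from under 10% with ChiCMaxima to about half with GOTHiC, without ranking their accuracy.

That matters to someone estimating reproducibility or compiling a catalogue. As labs' results are mixed, they should check nearest-call distances and choose a tolerance, typically 20 kb, at the cost of resolving single enhancers.

But you need any ten, and would have 900. Every exact match also passes the looser rule, so the new script could only add candidates to a list that is already long enough. Use the ordinary join, pick ten rows, and give the students both replicates' profiles for those baits.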